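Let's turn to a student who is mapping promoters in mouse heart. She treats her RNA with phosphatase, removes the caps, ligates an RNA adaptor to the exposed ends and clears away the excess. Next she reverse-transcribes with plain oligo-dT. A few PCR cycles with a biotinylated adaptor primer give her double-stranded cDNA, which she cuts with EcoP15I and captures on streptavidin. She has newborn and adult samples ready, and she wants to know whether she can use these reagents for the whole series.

Notice how her adaptor gets there. A ligase puts it on the RNA before reverse transcription even begins. That tells you she can carry on with what she has.

Why did I stop to check? Because a very similar library is made by template switching, and there you would want 5′ biotin-TEG on the oligo-dT as well as on the switching oligo. In those libraries, a bare primer can turn up in byproducts, and limited evidence says that modifying it suppresses them. The suspected route, which hasn't been tested, is that the enzyme copies to the primer's free end and hops onto the switching oligo, picking up everything needed for capture and amplification.

Now look in her tube. There is no switching oligo to hop onto. A second biotin would have no such reaction to prevent, and it would load her beads with poly(A) ends for nothing. So she keeps her plain oligo-dT and leaves the biotin on the adaptor primer. She ligates the second adaptor, amplifies, purifies the tag band and compares promoter use as usual.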